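How can a large change produce a small reading? A resistance gene may greatly reduce yellowing in a virus-infected plant while leaving its leaves curled. On a combined severity scale, the curling keeps the score high, and the plant appears barely protected until each symptom is scored alone.

Bacteria in a culture well may thicken their bottom film when respiring without oxygen. The standard assay dissolves the stain from that film together with stain from a ring at the surface, and a heavy ring obscures the increase. Each reading blends something that moves with something that stays put.

**Exercise**

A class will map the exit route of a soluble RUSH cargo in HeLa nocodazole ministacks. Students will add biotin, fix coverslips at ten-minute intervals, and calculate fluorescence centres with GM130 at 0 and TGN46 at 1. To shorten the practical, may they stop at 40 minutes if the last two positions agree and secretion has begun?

**Solution**

A centre of mass is another blended score. Cargo advancing into the trans-Golgi network (TGN) is the responsive part, like yellowing or the bottom film. The cis pool, probably sustained by continuing ER export, persists like the curling or the ring. A 30:70 split gives 0.3 × 0 + 0.7 × 1 = 0.7. That value can hold steady while molecules flow through, so students could conclude that cargo is secreted directly from the trans-Golgi.

They should continue, since a plateau at 25–40 minutes is compatible with cargo already concentrating in the TGN. Results elsewhere are mixed, so the class must check its own cargo. Timetable at least 60 minutes, finishing when the ER is empty and Golgi signal is still measurable. Reserve plateau samples for immunogold electron microscopy, counting each compartment in more than 15 stacks. Collect lysate and medium from a version cleavable by furin, which resides mainly in the TGN. Conclude passage if cleavage of the secreted protein agrees with both kinds of imaging.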